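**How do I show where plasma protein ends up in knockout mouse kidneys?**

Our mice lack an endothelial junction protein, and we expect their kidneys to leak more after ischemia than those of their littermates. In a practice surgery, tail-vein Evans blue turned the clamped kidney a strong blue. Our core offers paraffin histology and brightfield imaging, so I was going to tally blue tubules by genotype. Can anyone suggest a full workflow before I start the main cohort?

Keep the dye, but do your tally on sections immunostained for albumin. A kidney can be dark blue while its thin paraffin sections show dye only in vessels, even without counterstain. You could therefore miss the leak in both genotypes. The short light path or loss during processing might explain this, but neither has been tested.

1. Inject the dye about five minutes before unclamping. Include injected, nonischemic mice of each genotype.
2. Weigh, bisect and photograph the kidneys. Blue parenchyma indicates leak, whereas controls should have blue vessels in pale cortex. Calculate 100 × kidney weight / body weight to assess swelling.
3. Cut adjacent sections. On one, perform antigen retrieval and quench endogenous peroxidase.
4. Apply a rabbit monoclonal that recognizes mouse albumin, initially at 1:1000 in 10% goat serum, overnight at 4 °C. Follow with peroxidase-conjugated secondary at 1:400 for 50 minutes, DAB for five minutes and hematoxylin for one minute.
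5. Tune retrieval and dilution until healthy wild-type kidney stains lightly, in vessels and small tubular droplets only. Run no-primary and DAB-only slides of injured kidney, because red cells and heme casts develop DAB by themselves.
6. Call a tubule positive if its lumen is brown or its cytoplasm is diffusely brown. Disregard vessel contents and reabsorption droplets. Give percentages by zone, including the corticomedullary boundary, and check them against gross color and weight.
7. Examine the adjacent section unstained. Blue red cells came in during reperfusion, and uncolored ones were already there. Distended blue vessels suggest trapping. Uncolored glomeruli suggest failed reflow and tell you nothing about the barrier.

The evidence for invisible leaked dye is thin and comes from rats, so compare paired slides from your practice kidney first. Clamping the whole pedicle may also alter congestion. Finally, albumin staining cannot tell you when the protein escaped or whether it crossed glomerular or peritubular capillaries.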